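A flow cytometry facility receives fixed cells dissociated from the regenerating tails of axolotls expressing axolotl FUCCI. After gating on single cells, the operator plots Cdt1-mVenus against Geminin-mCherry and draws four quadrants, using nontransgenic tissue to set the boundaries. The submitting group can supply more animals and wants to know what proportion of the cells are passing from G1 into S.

Reporting the upper right quadrant as G1/S would overcount that stage by every G2/M cell inside it. The correction follows from how a cell travels around the plot.

A cell has only mVenus in G0/G1, gains mCherry at G1/S, and has only mCherry in S/G2. It then regains mVenus and carries both colors through mitosis. The double-positive fraction D is therefore A + B, where A is the G1/S fraction and B is the double-positive G2/M fraction. One measurement cannot determine two unknowns.

Replication history supplies the second measurement. Cells in A have not detectably begun making DNA, and cells in B have finished, so brief EdU exposure marks neither. However, every cell in B was replicating no longer ago than the length of G2 plus M. An exposure reaching back that far marks B and leaves A blank. If u is the EdU-negative share of double-positives, then **A = D × u** and **B = D × (1 − u)**.

1. Supply EdU until harvest and fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. Spinal cord needs more than about 9 hours, and other tail tissues may differ.
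2. Detect EdU in a separate channel, making sure both reporter signals survive staining.
3. Gate the quadrants. Leave double-negative cells unassigned, and investigate silencing or signal loss if they are common.
4. Measure D and u, and calculate A and B.
5. Confirm that most mCherry-only cells are labeled. Shorten the exposure if many mVenus-only cells are labeled.
6. Find mitoses by condensed chromatin in an aliquot under a microscope. Lengthen the exposure if they lack EdU.

Laboratories have had mixed results with this color order, so test it by following live cells through a whole cycle. For samples without EdU, name the quadrant "G1/S or G2/M."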